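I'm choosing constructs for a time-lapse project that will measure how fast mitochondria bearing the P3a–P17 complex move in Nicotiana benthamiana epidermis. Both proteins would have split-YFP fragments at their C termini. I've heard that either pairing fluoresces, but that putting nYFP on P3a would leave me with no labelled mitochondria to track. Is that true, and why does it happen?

Yes. With nYFP on P3a you get only plastids, while cYFP there gives plastids and mitochondria. P3a requires its C-terminal tail for mitochondrial targeting, and the chances are that nYFP interferes with that tail. Bulk alone doesn't predict this, since a larger, complete fluorescent protein is tolerated there. The end you tag also counts: P3a homodimers are mitochondrial with N-terminal tags and ER-associated with C-terminal ones. Image and report both pairings with P3a tagged at each end, using a mitochondrial marker. Then track P3a–cYFP with P17–nYFP, and attribute the speeds to that configuration.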